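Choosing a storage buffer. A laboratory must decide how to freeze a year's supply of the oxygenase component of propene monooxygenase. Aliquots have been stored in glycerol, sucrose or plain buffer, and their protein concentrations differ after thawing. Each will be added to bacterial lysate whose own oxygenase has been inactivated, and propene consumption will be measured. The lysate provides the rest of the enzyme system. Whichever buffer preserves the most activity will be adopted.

Comparing equal, generous volumes could eliminate the best buffer. Surplus oxygenase can lower the total rate, probably by tying up the lysate's scarce partner proteins. Hold the lysate constant and assay every sample at 0.025, 0.05, 0.1 and 0.2 mg per mg of lysate protein. Subtract the rate of inactivated lysate alone, divide by the oxygenase mass, and rank the buffers using only doses where rate rises proportionally. The starting ratio of 0.1 comes from one related enzyme, so titration is essential. Even 0.25 can make well-preserved protein appear dead.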